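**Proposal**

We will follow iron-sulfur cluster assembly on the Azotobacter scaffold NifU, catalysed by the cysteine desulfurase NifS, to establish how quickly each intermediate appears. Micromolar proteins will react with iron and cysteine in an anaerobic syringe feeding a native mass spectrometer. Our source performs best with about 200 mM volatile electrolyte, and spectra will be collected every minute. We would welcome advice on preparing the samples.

**Review**

The electrolyte is specified only by what the instrument needs, yet the enzyme must work in it. A substance that outnumbers the proteins so heavily can alter their activity through interactions too slight to matter otherwise. Researchers studying lymphatic vessels meet this with sorbitol, an apparently neutral osmotic filler that reduces contraction frequency, possibly by being metabolised.

The applicants will probably reach for ammonium acetate. It inhibits assembly by the related proteins IscS and IscU, though the explanation is unproven. Whether NifS suffers too needs testing. If it does, intermediates would appear late, and a delay imposed by the solution could be published as a slow mechanistic step.

I recommend starting with deoxygenated 200 mM ammonium formate at pH 8.0. This supports IscS-driven assembly, although less well than Tris/NaCl. Before any infusion, follow NifU assembly anaerobically by circular dichroism in formate, acetate and 50 mM Tris, 150 mM NaCl, all at pH 8.0. Adopt whichever volatile buffer gives the higher initial rate, state that rate relative to Tris, and confirm that the mass spectrometry time course agrees with the optical one.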